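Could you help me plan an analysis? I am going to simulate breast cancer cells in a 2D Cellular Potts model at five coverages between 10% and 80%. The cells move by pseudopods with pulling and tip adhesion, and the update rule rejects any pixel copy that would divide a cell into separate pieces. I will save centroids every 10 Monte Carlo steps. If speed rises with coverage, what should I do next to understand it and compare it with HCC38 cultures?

Go straight to asking what in the model makes crowded cells faster. A speed-up needs a repeat series when it comes from unconstrained cells in a model sensitive to connectivity, such as 2D Morpheus PersistentMotion, where keeping cells connected turns the rise into a fall. Your update rule already keeps them connected, so you have nothing to rerun.

Neighbour alignment is a sensible first candidate. At each coverage, average the cosine of the angle between the headings of nearby cells, and see whether it grows along with speed.

For the HCC38 comparison, measure persistence too, because those cells become both faster and more persistent with density. Drop the equilibration period and calculate speed from displacements over 50 Monte Carlo steps, which is five of your saved intervals. Fit φ·exp(−τ/τp) to the directional autocorrelation against lag τ, leaving out lag zero. Here φ is the amplitude, and τp is the persistence time, which you can use once you have seen that the curve follows the points.

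If both quantities rise, report qualitative agreement with HCC38. If only speed rises, keep that result and revisit the pseudopod parameters before claiming a match.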